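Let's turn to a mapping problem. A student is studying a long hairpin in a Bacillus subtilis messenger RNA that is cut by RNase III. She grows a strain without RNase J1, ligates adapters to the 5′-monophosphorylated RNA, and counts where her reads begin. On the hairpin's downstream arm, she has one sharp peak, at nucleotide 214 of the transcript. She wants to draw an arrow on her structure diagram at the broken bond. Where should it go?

Before drawing anything, ask what kind of end the enzyme makes. In this strain, a peak can mislead you when the cut leaves a 5′-hydroxyl, as EndoA and the glmS ribozyme do. That end cannot be ligated. The fragment becomes visible after an unidentified activity takes off two nucleotides and leaves a monophosphate, so its reads start at the third nucleotide.

But her enzyme is RNase III. It leaves a monophosphate from the outset, and the adapter can join the very first nucleotide after the cut. She should read her peak in the ordinary way.

She checks that it stands above background by dividing its count by the 90% winsorized mean of the downstream 50 nucleotides, skipping the closest two. A ratio over 7.5, with more than 10 reads per million coding-sequence reads, is a sensible starting threshold. If it passes, the arrow goes between 213 and 214. Deleting RNase III should remove the peak, once she allows for local RNA abundance. Sliding the arrow upstream would only spoil a correct answer.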